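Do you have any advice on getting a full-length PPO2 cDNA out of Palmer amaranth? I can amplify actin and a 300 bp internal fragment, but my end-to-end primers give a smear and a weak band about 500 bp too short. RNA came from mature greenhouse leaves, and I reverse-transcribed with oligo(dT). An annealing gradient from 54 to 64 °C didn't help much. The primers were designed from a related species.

My best bet is primer mismatch, followed by incomplete cDNA, since short amplicons don't prove you have full-length template.

- Redesign against Palmer amaranth PPX2 sequences in GenBank, with nested pairs in the UTRs. Expect about 1.6 kb of coding sequence.
- Extract from young leaves and check RNA integrity. Reverse-transcribe 1 µg at 50 to 55 °C with SuperScript IV and a gene-specific primer.
- Run 30 cycles with Q5 and a one-minute extension, then nest from a 1:50 dilution if needed.

To locate the fault, pair each existing end primer with the opposing internal primer. Failure of the 3′ half implicates the reverse primer, while 5′ failure suggests the forward primer or truncated cDNA. Sequence the short band to distinguish mispriming from splicing. Fall back on 5′ RACE, or synthesis if the reference allele will do.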